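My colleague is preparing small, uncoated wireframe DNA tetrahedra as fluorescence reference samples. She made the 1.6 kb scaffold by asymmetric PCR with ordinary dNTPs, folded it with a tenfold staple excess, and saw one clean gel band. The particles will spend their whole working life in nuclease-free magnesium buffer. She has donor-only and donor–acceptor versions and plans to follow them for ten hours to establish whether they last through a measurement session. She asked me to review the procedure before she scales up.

Her procedure is appropriate, and she should keep the ordinary dNTPs.

The scaffold recipe would need attention if these particles were going into serum, where nucleases destroy most bare wireframes within ten hours. There, about 15–20% α-thio-dNTPs in the PCR roughly doubles survival, while much larger shares spoil folding. Her particles stay in nuclease-free buffer. With no enzyme to resist, substitution would add cost and protect against nothing they will encounter.

She can proceed as follows.

1. Run the asymmetric PCR with a high-fidelity Taq blend, 200 µM of each normal dNTP, 1 µM excess primer, 20 nM limiting primer and 2 mM MgSO₄.
2. Gel-purify the single-stranded product and measure its concentration. Each 50 µL reaction is likely to give less than a picomole, so she should pool enough for both labelled versions.
3. Anneal 20 nM scaffold with 200 nM of each staple in TAE containing 12 mM MgCl₂. Remove the spare staples, since free labelled strands would distort the fluorescence readings.
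4. Examine the particles by atomic force microscopy as well as by gel, because a clean band alone does not establish the shape.
5. Follow both versions at matched concentrations for ten hours, in the working buffer and at the working temperature. At each time, calculate E = 1 − I_DA/I_D, where I_DA is the donor intensity with acceptor and I_D is the intensity without it.
6. At the end, digest separate aliquots with DNase to obtain the baseline, keeping the enzyme away from the stocks. Estimate the intact fraction as (E − E_digested)/(E_initial − E_digested).

FRET reports only on the region around the dyes, so a final gel is a useful check on the whole particle. If the signal holds and the band is unchanged, she can scale up the preparation as it stands.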